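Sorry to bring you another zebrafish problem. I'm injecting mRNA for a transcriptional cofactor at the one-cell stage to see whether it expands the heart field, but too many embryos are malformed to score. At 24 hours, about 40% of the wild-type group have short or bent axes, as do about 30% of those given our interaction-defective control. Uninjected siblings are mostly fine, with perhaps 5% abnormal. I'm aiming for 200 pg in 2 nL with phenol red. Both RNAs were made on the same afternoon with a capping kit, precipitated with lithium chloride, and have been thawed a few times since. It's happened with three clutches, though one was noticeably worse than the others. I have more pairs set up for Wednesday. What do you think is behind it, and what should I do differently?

With both RNAs affected, my best bet is toxicity from the preparations or dose, followed by injection damage. Activity retained by the mutant is also possible.

Before Wednesday, column-purify both RNAs to remove residual lithium and cap analogue, requantify, and check them on a gel. Remake anything smeared and freeze single-use aliquots.

Calibrate a 1 nL drop in oil and inject 50, 100 and 200 pg, alongside dye-only and 200 pg GFP mRNA controls, splitting each good clutch across groups.

If dye alone bends axes, use a finer needle and lower pressure. If GFP does, reduce the RNA load. If only the cofactor RNAs do, take the highest dose that leaves axes normal. Should that leave the heart field unchanged, try heat-shock expression after early axis patterning.

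When scoring hearts, compare each construct with dose-matched GFP. The mutant may still bind other partners and shift the field itself, which would make it a misleading baseline.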